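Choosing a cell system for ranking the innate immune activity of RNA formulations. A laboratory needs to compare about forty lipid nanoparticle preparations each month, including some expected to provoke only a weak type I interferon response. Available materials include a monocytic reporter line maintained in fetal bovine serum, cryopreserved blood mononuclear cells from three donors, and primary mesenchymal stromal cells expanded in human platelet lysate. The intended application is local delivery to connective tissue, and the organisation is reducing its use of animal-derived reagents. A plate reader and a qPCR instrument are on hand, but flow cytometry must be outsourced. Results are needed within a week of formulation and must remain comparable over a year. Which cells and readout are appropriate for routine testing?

Use the monocytic reporter line with its plate-reader interferon readout for routine ranking, since it best combines throughput with year-long consistency.

1. Bank one large batch, limit passages and reserve one serum lot. Adopt animal-free medium only after a side-by-side comparison.
2. Test four doses in triplicate for about 24 hours, with viability, vehicle, empty particles and a reference formulation stored in frozen aliquots. Rank against that reference.
3. Retest weak or negative preparations and lead candidates in the three blood donors by IFIT1 and MX1 qPCR, because reporter lines can miss TLR7/8 responses.
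4. Check finalists by qPCR in the stromal cells, which best represent connective tissue, using one lysate lot. Platelet lysate can raise baseline interferon signalling, which could hide weak responses. Whether it does so in stromal cells is uncertain, so first compare untreated MX1 with a lysate-free culture.

Compare about ten formulations across all three systems first. If the reporter misses weak responders, make blood-cell qPCR the routine assay. Flow cytometry is unnecessary.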